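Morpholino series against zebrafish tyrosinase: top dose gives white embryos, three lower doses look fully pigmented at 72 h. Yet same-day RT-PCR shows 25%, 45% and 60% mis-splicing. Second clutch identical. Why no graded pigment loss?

Probably nothing is wrong. Tyrosinase is made in excess, which is why heterozygous null fish look normal, so the 40% correct transcript left at your third dose is plausibly enough. Melanin also accumulates, letting slower embryos catch up by 72 h.

To see a gradient:

- Try three or four doses between your top two, with RT-PCR on each, including the top dose, to locate the threshold.
- Score stage-matched embryos at 30 to 48 h, before pigment saturates, and collect RNA then too.
- Measure eye darkness under fixed lighting, or melanin in pooled lysates, since visual scoring misses modest losses.

If the response stays too steep and you need intermediate pigmentation, titrate PTU downwards from the usual 200 µM, starting at about 22 h.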